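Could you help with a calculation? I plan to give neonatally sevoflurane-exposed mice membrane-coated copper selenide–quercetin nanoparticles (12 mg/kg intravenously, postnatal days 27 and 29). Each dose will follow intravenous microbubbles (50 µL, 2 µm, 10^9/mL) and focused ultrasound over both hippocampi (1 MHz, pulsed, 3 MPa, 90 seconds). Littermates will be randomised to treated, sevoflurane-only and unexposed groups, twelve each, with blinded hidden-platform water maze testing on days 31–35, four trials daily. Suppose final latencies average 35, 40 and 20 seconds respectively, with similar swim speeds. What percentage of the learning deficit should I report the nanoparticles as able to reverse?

The arithmetic is (40 − 35)/(40 − 20), or 25%, but latency reflects everything done to the hippocampus, and only your treated mice receive ultrasound and microbubbles.

That exposure is unlikely to be neutral. If 3 MPa is peak negative pressure, at 1 MHz it gives a mechanical index of 3, whereas barrier opening with microbubbles usually needs only roughly 0.3–0.6 MPa. A young mouse's thin skull won't attenuate nearly enough to close that gap. I would expect inertial cavitation, with bleeding, oedema and neuronal injury in both hippocampi, and testing starts two days after the second exposure. Similar swim speeds don't exclude that damage.

With inactive particles, these mice would therefore probably take longer than 40 seconds, so 35 could conceal a larger benefit. Barrier opening can also alter plasticity and behaviour by itself, so even the direction of the bias isn't assured. A shift of just five seconds equals your entire effect.

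You could report that the combined procedure narrowed the latency gap by 25%, but no percentage can be assigned to the nanoparticles. First pilot a lower pressure, confirming barrier opening without haemorrhage. Then add sevoflurane-exposed mice given ultrasound, microbubbles and vehicle, and calculate the nanoparticle benefit against that group.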